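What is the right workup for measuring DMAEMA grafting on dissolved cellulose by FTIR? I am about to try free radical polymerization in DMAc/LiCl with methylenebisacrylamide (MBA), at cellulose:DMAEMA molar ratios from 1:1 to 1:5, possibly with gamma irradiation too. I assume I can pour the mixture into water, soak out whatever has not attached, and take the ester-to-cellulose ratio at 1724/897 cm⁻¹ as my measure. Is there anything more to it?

Yes, you need to remove particles before the water goes in. At 1:3 and 1:5, irradiated or not, this reaction makes free PDMAEMA microgel about 30 µm across. It accounts for the bulk of the polymer's infrared signal, and a five-day soak does not clear it. With the particles left in, expect a ratio roughly ten to twenty times as large.

Use this workup.

1. Mix one part reaction mixture with four parts DMAc/LiCl.
2. Spin at 1,448 × g for 10 minutes. The pellet is PDMAEMA, with no cellulose visible by FTIR.
3. Run the supernatant through a 10–16 µm sintered filter.
4. Precipitate that filtrate in water, then wash and dry the solid.
5. Read its 1724/897 cm⁻¹ ratio.

Whether the ester left over is bonded to cellulose remains an open question, because tiny gel fragments or caught chains would look identical. To gauge their contribution, polymerize DMAEMA/MBA on its own, add it to cellulose solution and repeat the five steps. You also need known blends as standards before giving any percentage by mass.

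If you irradiate, compare doses using separated samples. A 100 kGy dose more than doubles the crude ratio, whereas the separated ratio rises by less than 50%.

Your 1:1 feed is different. Particles turn up only after irradiation, too few to pellet, and it isn't known whether they distort the reading. To find out whether you can take the shortcut there, halve a few millilitres of mixture. Precipitate one half straight away, separate the other as above, and wash and dry them identically. Matching ratios, together with a filtrate free of particles under dark-field microscopy, let you skip separation. A much lower separated ratio means separating every sample, and also reporting any pellet that shows cellulose bands.

For your series, separate everything by default, and relax that at 1:1 only if it passes this check.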